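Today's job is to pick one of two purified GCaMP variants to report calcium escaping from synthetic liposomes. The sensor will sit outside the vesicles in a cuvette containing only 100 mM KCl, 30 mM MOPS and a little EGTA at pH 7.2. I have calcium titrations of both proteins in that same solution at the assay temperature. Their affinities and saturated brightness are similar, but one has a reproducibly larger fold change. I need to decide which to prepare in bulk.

Would this ranking carry over? For cytosolic imaging I would remeasure with about 1 mM free Mg²⁺, which can multiply a GCaMP's calcium-free signal severalfold without moving its maximum, to very different degrees even among point mutants. But my cuvette will contain no magnesium, so the titrations already describe the working conditions. I can use them as they stand. I will subtract the blanks, divide saturated by calcium-free fluorescence for each protein, and prepare the one with the higher ratio.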